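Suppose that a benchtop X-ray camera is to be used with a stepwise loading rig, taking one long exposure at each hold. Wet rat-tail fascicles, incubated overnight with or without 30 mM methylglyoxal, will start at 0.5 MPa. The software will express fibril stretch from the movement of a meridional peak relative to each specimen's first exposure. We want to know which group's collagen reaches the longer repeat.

Each specimen supplies its own reference, recorded after treatment. At 1.5 MPa, this methylglyoxal dose shortens the rat-tail period by roughly 1–2 nm. Whether it does so at 0.5 MPa is unsettled, so start by checking.

A peak of order n at scattering vector q gives D = 2πn/q. The software therefore returns

ε = q₀/q − 1 = D/D₀ − 1.

For small treated-minus-control differences, written Δ,

Δε ≈ (ΔD − ΔD₀)/D₀.

With D₀ near 67 nm, either ΔD = +1 nm or ΔD₀ = −1 nm adds about 1.5 percentage points. Strain cannot tell these cases apart. Dropping the denominator leaves the same ambiguity, since at yield

Δextension = ΔD_yield − ΔD₀.

The terms must be measured separately. Convert the first exposures to nanometres and compare groups at equal load and hydration. If ΔD₀ is unresolved, or slight beside control extension to yield, retain the software's output. Otherwise, try absolute D at the hold nearest tissue yield (0.2% offset) first. Present both terms with strain and stress, and rank the groups by absolute D.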